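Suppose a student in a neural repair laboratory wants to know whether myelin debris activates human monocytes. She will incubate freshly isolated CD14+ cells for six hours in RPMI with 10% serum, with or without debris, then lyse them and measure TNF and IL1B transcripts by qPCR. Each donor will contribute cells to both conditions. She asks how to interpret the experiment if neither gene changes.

**1. When can flat markers mislead in work on monocytes and neural repair?**

They can mislead when monocyte secretions are tested on neural stem cells. In a human embryonic stem cell-derived line, serum-free conditioned medium increases DCX and A2B5 if the recipients are in KnockOut DMEM/F-12 with B27, but not in Neurobasal with B27. Recipients at passages 20–30 also lack the A2B5 increase. A flat transfer assay therefore calls for a repeat in both bases with cells below passage 10.

**2. Does this student need that repeat?**

She does not, because her RNA comes from the monocytes themselves. There is no recipient neural culture whose base or passage could affect the answer. The advice against conditioning in RPMI with serum likewise belongs to the transfer assay.

**3. How should she analyze and report her data?**

She should use ordinary qPCR controls, confirm viability and include a known activating stimulus. She should then subtract a stable reference gene's Ct from each target Ct and compare conditions within donors. If the controls work and the genes are unchanged, she should report no detectable induction of either transcript at six hours.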